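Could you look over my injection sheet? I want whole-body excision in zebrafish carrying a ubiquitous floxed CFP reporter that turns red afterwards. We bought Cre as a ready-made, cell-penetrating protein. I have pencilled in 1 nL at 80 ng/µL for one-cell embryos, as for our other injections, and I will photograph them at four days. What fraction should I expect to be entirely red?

Run as written, this would probably yield no red larvae and wrongly suggest a dead enzyme or a faulty reporter. Your drop holds only 80 pg. That is an mRNA-sized dose, and TAT-Cre protein gets no boost from repeated translation.

Load 1 µg/µL and inject 1 nL into the cell, delivering 1 ng. Expect about two thirds of carriers to be healthy, evenly red and free of CFP. Don't compromise at 0.5 ng, which mostly makes mosaics. Your lot may behave differently, so move to 2 ng if larvae look well but retain cyan patches.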